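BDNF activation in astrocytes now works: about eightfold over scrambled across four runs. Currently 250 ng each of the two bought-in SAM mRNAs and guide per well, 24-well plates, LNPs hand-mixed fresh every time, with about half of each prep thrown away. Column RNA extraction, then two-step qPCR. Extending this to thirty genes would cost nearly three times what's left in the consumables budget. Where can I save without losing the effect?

Move to 96-well plates and stop discarding LNPs. Scaling by area gives about 40 to 50 ng of each RNA per well, and mixing only what you need plus 15% should cut mRNA and lipid use roughly eight- to tenfold. Keep cell density and RNA concentration similar.

You can probably also cut MS2-p65-HSF1 mRNA, perhaps a hundredfold. Little is needed, and excess can activate promoters without a targeting guide. The astrocyte optimum is uncertain, so dilute it from 50 to 0.05 ng plus zero, holding the other RNAs constant. Keep the lowest dose that preserves BDNF induction over matched scrambled wells, with those near untreated levels.

Check the smaller format and chosen ratio with BDNF first, at full, half and quarter dose. Choose a dose comfortably on the plateau, since other genes may respond less readily. If minimum mixing volume causes the waste, test one shared mRNA particle batch with separate guide particles, or keep leftovers at 4 °C and check their potency after a week.

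Next, replace columns with direct lysis and run 5 to 10 µL SYBR reactions. Compare against columns once, and price the lysis reagent carefully, because branded kits can erase the saving. One-step RT-qPCR suits one target plus a reference, while two-step is better for several targets per sample. Drop technical triplicates to duplicates, but keep three independent runs.

Guides may now be your largest cost, since smaller wells won't shrink minimum orders. Get a plate quote at the smallest scale, pool two per gene and separate them only where it matters. Keep BDNF and scrambled controls on every plate. If the total still exceeds your budget, start with the ten most important genes.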